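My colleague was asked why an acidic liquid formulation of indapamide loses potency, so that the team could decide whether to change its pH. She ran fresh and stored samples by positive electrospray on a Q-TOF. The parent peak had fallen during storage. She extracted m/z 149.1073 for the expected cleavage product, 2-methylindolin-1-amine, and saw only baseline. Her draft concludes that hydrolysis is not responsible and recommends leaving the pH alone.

The recommendation is premature, chiefly because that trace can be blank when the amine is present. This compound oxidises easily and can appear mainly as [M+H−2H]⁺. I would do the following before deciding about pH.

1. Reprocess the existing files at 147.0917, obtained by subtracting 2.01565 from the unrounded [M+H]⁺. Make this the primary trace and keep 149.1073 separately as support. Begin with ±0.003 Da and adjust to the measured mass accuracy.

2. Run freshly prepared amine in full scan at low collision energy, then spike it into the formulation. Keep whichever ion gives the best reproducible signal-to-noise ratio. Evidence for favouring 147.0917 is limited to one instrument, and the gain is unknown. Do not insist on the weaker ion near the detection limit.

3. Assign peaks by retention time, including a 2-methylindol-1-amine standard if possible. That oxidation product also gives 147.0917, with an identical ion formula. Matching, coeluting traces at the two masses point to oxidation after the column, whereas a separate peak points to another compound in the sample.

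4. Verify that the response and ion ratio stay steady across concentrations, matrix and run order before estimating amounts.

5. If the amine is still missing, extract [M+H−4H]⁺ at 145.0760. It may have oxidised further during storage, possibly to 3-methylcinnoline, although that route is tentative.

6. Rerun in negative mode for the other half of the drug, 4-chloro-3-sulfamoylbenzoic acid, at 233.9633. This can reveal cleavage even when no amine survives.

7. Quantify the products against standards and compare them, in moles, with the indapamide lost, counting each half separately.

If cleavage products explain much of the loss, a pH change deserves testing. If they explain little, other routes need investigating. An absent amine alone cannot rule out hydrolysis.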